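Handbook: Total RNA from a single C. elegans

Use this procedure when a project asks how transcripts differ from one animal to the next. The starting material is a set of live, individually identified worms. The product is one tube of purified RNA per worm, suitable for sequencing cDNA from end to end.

1. Open worms by bead milling alone. Predigestion in warm detergent and proteinase K can substantially lower integrity despite later purification, and it adds no useful yield.
2. Validate the suggested settings using three pools of approximately 30 animals, since single-worm integrity cannot be dependably measured. Record fluorometric yield, but judge by electrophoresis: the RNA Quality Number should reach 8.
3. Combine one washed worm, 350 µL RLT with 1% beta-mercaptoethanol, and a 5 mm RNase-free steel bead. Confirm the worm is present. This buffer stops liberated nucleases.
4. Start the TissueLyser immediately, as slow lysis probably permits degradation. Use 20–30 Hz for 2 minutes without heat, then repeat with the rack reversed.
5. Remove debris with a 3-minute full-speed spin. Hold the supernatant at −80°C, or add one volume of 70% ethanol for RNeasy binding and purification. Keep the elution volume minimal.
6. Extract a control pool in parallel and alert the facility to the low input. Pools are only indirect evidence, so review each worm's cDNA length and gene-body coverage before interpreting differences.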